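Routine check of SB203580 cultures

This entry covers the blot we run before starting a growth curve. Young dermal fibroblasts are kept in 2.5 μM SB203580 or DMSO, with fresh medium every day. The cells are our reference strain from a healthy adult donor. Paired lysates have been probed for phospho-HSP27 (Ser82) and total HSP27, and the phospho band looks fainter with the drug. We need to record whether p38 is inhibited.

A hasty reading could mistake an underloaded lane for inhibition.

1. Confirm the strain. In Rothmund–Thomson fibroblasts, phospho-HSP27 can persist despite p38 blockade, so those cells are judged by loss of the upper band on a total MK2 blot. These cells are normal, so the usual readout applies.
2. Divide phospho-HSP27 by total HSP27 in each lane, because the amount of protein can vary.
3. If the ratio is clearly lower with the drug, record inhibition and start the growth curve, since that is how normal fibroblasts respond to p38 blockade.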